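Phos-tag gels are meant to measure a kinase's work by separating phosphorylated protein from unmodified protein. They cannot tell when the phosphate was attached. A substrate purified from E. coli may already bear some, probably courtesy of the bacterium, which inflates the apparent activity.

Similarly, rd6 mice are meant to show what one mutation does to the retina. If the colony also carries rd10, offspring with two copies degenerate rapidly, and rd6 takes the blame. Each measurement includes an uncounted contribution from the stock itself.

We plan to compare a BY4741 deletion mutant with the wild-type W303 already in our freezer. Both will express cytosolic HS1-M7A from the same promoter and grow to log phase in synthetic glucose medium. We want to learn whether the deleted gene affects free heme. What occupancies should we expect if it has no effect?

The mutant brings its whole background to this comparison. Its hidden passenger, like rd10, is a second mutation: the defective HAP1 of S288C derivatives. This is known to raise free heme, so the reading starts high, as the bacterial substrate's does. Expect roughly 25–60% in the mutant and usually under 10% in W303, a gap that we could wrongly credit to the deletion.

M7A's familiar partial occupancy reflects that HAP1 allele. W303, with functional Hap1, leaves the sensor nearly empty without being heme-deficient. Compare the mutant with its BY4741 parent using M7A, calibrated in each strain. To test the gene in W303, make the deletion there and read both sensors in the parent first. Use M7A for a substantial rise, but for a decrease plan on HS1, which starts at about 70% and has room to fall.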